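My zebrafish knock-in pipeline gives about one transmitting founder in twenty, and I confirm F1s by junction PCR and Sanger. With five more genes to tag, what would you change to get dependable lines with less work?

I would put the effort into choosing which injected embryos to raise. One in twenty is respectable for unselected fish, and prescreening usually saves more work than further tuning of the injection mix.

- Test two or three guides per gene and keep one that cuts close to the insertion site with at least 70% indels. Sequence the region in your breeding stock first, since polymorphisms spoil both guides and homology arms.
- Inject about 1 nl of Cas9 protein and synthetic guide into the cell at the early one-cell stage. Around 300 to 500 pg of Cas9 and 10 to 25 pg of donor is a reasonable start, titrated so that at least half develop normally.
- For fluorescent tags, use a PCR donor with 5' modified primers and 30 to 50 bp arms, or a GeneWeld-style plasmid with 24 or 48 bp arms, released in vivo. For small epitopes, use a single-stranded oligo.
- Raise the embryos with the broadest correct expression. For dim genes, include a removable lens or heart marker, remembering that it also reports random insertions. For invisible tags, check junctions in about 24 embryos before raising a batch.
- Screen males by sperm PCR, then outcross the positives. Examine about 100 embryos per founder, because germline clones are often small.

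For dependability, I would strengthen the F1 check. Junction PCR and Sanger can both pass concatemers and miss insertions elsewhere. Add long-read sequencing of a PCR product spanning both arms, a backbone PCR, and ddPCR for tag copy number. Do this on individual F1s, since siblings can inherit different alleles.

Keep two independent alleles per gene where possible, outcross twice, and confirm that homozygotes are healthy and the protein localizes properly. If a gene gives nothing after two good guides, try the other terminus or an intronic insertion with an artificial exon, which tolerates imperfect junctions. Take your best-expressed gene through first, while testing guides for the other four.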